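Seeing a microbial mat still spreading across broth, I would have called it well fed. My reading says otherwise: oomycetes keep gaining mass after free amino acids are nearly exhausted, and their responses to the shortage can resemble inherent species differences. Visible growth doesn't establish that two cultures are equally nourished.

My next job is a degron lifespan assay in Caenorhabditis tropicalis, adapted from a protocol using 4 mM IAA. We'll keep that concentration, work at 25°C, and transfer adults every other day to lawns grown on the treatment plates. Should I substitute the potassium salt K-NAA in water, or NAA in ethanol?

I could be assuming equal nourishment too. The lawn is my broth, and worms could reach adulthood on unequal rations. If treated ones lived longer through dietary restriction, I'd wrongly credit protein loss. That's unproven in this species. Unlike spent broth, though, these lawns would be poor from the outset, so earlier transfers wouldn't cure it.

I favor K-NAA. At 4 mM, NAA and IAA from ethanol both support poorer E. coli lawns, an unexplained and only qualitative difference, so a shared active ion doesn't make stocks interchangeable. I'll compare lawns first. Since K-NAA and IAA can give different phenotypes, with neither regularly ahead, I'll also pilot survival on both, with solvent-matched and untagged controls, before accepting a negative result.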